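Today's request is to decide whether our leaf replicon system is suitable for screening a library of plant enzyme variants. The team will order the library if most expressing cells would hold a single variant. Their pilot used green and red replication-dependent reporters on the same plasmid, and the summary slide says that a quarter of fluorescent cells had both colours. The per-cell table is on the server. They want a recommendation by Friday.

This purchase depends on founder number, which that quarter cannot determine. Linked reporters arrive together but may establish unequally, hiding multiple founders in single-colour cells. I will pull green-only (G), red-only (R) and double (B) counts from the table and calculate λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is green's share.

Assuming independent Poisson founders, the single-founder fraction of expressing cells is λ/(exp(λ) − 1). Equal shares would suggest nearly 60%, but if skew doubles λ, only about 30% qualify, and the pilot would no longer support ordering.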